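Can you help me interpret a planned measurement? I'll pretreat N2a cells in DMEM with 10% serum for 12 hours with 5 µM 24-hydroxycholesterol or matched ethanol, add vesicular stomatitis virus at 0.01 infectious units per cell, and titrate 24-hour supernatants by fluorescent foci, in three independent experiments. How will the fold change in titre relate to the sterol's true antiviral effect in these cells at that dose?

Let's start with what sets the titre: how many cells become infected, and how much infectious virus each releases. The sterol could lower either, but so could losing cells.

So could we simply be poisoning the culture? 24-hydroxycholesterol can kill neuronal cells, but that is mainly a concern above roughly 10 µM, and especially at tens of micromolar. We have 5 µM, with 10% serum binding much of it, for at most 36 hours. Yield scales roughly with the number of productive cells, so faking a tenfold drop would take the loss or serious impairment of most of the culture. A plausible 10 to 20% reduction in cell number would give only about 1.1- to 1.3-fold. Toxicity is therefore unlikely to explain a substantial effect, and an uninfected treated well would readily confirm that.

Could sterol carried over in the supernatant inhibit the focus assay? We will probably dilute these samples ten-thousandfold or more to count foci, leaving subnanomolar sterol. We can dismiss that.

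Then we have timing. At 0.01 infectious units per cell, about 1% of cells start infected, and with a cycle of roughly six to eight hours the virus gets several rounds. Inhibition can compound over those rounds, while a control culture that runs out of cells lets the treated one narrow the gap. That makes the fold change specific to this inoculum and harvest time, but it remains a real antiviral effect. An earlier harvest would help if the difference is unexpectedly small.

We should expect the vehicle-to-sterol titre ratio to be a fair measure of the antiviral effect at 5 µM, with little inflation from toxicity or carryover. We can report it as the reduction in 24-hour infectious yield under multicycle conditions, without treating it as inhibition per cycle or as evidence for which step is blocked.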